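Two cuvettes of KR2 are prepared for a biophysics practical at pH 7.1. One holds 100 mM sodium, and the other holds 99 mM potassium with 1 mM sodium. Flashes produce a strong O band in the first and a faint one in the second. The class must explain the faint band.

**Which ion probably causes it?**

Potassium probably does, because KR2 pumps it weakly. At neutral pH, 1 mM sodium produces hardly any O.

**Which extra cuvette would test this?**

Keep 1 mM sodium, pH and ionic strength unchanged, but replace potassium with non-transported N-methyl-D-glucamine. Credit potassium with the signal above that baseline. Reports vary between labs, so run this control yourself.

**Would losing the band demonstrate proton pumping?**

It would not. O amplitude can change without transport changing, so that claim requires current recordings at different intracellular pH values.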